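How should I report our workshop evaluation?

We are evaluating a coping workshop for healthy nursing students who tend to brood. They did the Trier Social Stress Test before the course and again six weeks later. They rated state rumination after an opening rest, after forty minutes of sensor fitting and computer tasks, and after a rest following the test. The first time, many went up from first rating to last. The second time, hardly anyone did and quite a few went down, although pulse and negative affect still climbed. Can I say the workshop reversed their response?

That claim would credit the workshop with a pattern that can appear without one. On a second exposure, reliable increases over an early baseline can shrink from around 40% of high ruminators to a few percent, with perhaps a third ending reliably lower. Pulse and negative affect can rise regardless, so they cannot confirm that rumination was induced.

“Reversed” also assumes that the fall came after stress began. Scores can sink during the preliminaries, then rise without passing their starting point. Your middle rating, if taken immediately before the stressor, lets you check.

1. Plot all three raw ratings for each visit and see where the drop occurs.

2. Compute (post − pre) / (SD × √(2 × (1 − r))) twice per person and visit, using first the opening rating and then the middle one as pre. SD is the baseline standard deviation and r is the scale's reliability. Keep the denominator the same across visits.

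3. Tabulate increases above 1.96, decreases below −1.96 and unchanged cases. Expect about 2.5% in each tail from error alone.

4. Read both comparisons together. A rise from only the middle rating suggests that the opening score hid a response. Near-chance increases and no mean rise against either suggest that little was induced. Keep the opening comparison, because only that baseline follows rest as your final rating does.

5. Compare opening scores between visits. Higher scores on return would suggest that anticipation contributes to the decreases.

Report the pattern, and state that this design cannot separate the workshop from repetition. To test the workshop, randomize new students to it or a control, then stress each person once.

The rough sizes above come from narrow evidence, mostly in healthy young women, and the early dip is unconfirmed for second visits alone. Your plot will show whether it occurs in your students.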